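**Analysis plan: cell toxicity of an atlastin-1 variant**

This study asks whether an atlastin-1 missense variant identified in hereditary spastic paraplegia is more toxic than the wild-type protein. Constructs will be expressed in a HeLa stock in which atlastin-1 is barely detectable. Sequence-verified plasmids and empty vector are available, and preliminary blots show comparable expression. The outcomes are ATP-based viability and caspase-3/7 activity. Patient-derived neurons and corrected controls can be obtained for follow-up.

**Rationale.** The host may express the paralogs atlastin-2 and atlastin-3. Their activity could make added wild type toxic and conceal a harmful variant in a direct comparison. The primary analysis will therefore ask whether paralog depletion changes the gap between variant and wild type. The precedent is thin and concerns another protein, so masking is treated as a hypothesis.

**Design.** We will measure both paralogs in HeLa cells and neurons and target those abundant in HeLa. Control and paralog siRNA will be crossed with vector, wild type and variant. Every independent experiment will contain all six conditions. Knockdown will be omitted if neither paralog is appreciably expressed.

**Procedure.** Cells plated at about 70% confluence will receive 7.5 nM siRNA with RNAiMAX the following day. Plasmid will follow 24 hours later at 1 µg/mL with Lipofectamine 2000. Outcomes will be read after overnight exposure and 24 hours of recovery. These doses are starting values.

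**Quality criteria.** Depleted vector cells must remain healthy, which may require partial knockdown. Parallel blots must show depletion at harvest and matched construct levels.

**Analysis.** Each outcome will be divided by that of vector given the same siRNA in the same experiment. Wild-type and variant ratios will be modeled with terms for construct, siRNA and their interaction, with experiment as a block. The interaction is the primary test.

**Interpretation.** A return of wild type to baseline with continuing variant toxicity will support a toxic gain of function. Continuing toxicity of both will prompt a knockdown check and expression titration. Equal toxicity under control siRNA will not be reported as evidence that the variant is benign.

**Confirmation.** A second siRNA will test specificity. We will then compare patient neurons with corrected controls and test whether lowering the variant rescues them.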